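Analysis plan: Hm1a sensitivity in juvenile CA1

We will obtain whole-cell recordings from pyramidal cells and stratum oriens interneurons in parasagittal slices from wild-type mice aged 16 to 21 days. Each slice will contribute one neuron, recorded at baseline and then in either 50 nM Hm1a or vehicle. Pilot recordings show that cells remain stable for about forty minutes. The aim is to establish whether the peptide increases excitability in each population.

The usual first choice would be to compare firing rates during one-second somatic steps. Those rates can miss the effect, probably because injected current bypasses dendritic amplification. Our primary outcome will therefore be the change in synaptically evoked spike probability at a fixed stimulus.

Cells will sit near −60 mV, with no more than 50 pA of holding current and no synaptic blockers. Schaffer collateral intensity will be set individually to yield four to six spikes in ten trials at 1 Hz, where a small boost readily converts failures. That same intensity will be used after treatment. We will subtract baseline probability from treated probability and compare these differences with time-matched vehicle within each population.

We predict increases in both populations despite intact inhibition, so pyramidal cells will not serve as negative controls.

Only afterward will we retune the stimulus to 50% firing. A new-to-original intensity ratio below one will support increased excitability. Fiber volley and field EPSP slope will be monitored for altered input. Ten trials leave a standard error near 0.22 on each cell's change, so conclusions will concern groups.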